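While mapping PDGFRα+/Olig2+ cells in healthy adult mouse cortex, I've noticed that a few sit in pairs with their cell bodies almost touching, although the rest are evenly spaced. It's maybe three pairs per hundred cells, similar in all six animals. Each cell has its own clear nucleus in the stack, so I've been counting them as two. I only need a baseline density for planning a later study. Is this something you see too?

Yes, those pairs are a well-described feature of healthy adult cortex, and you're right to count them as two. They're most likely sister cells from a recent division. Oligodendrocyte precursors keep dividing throughout life, and the daughters sit together for a while before moving apart into their own territories. Three pairs per hundred cells, consistent across six animals, is unremarkable and needs no extra staining.

For the baseline, I'd carry on as follows:

1. Count each distinct Olig2+ nucleus with its own PDGFRα+ cell body once. Apply your border rules to each member of a pair separately, excluding two sides of the frame and one face of the stack.
2. Keep the cortical area and layers consistent, using three or four matched sections per mouse.
3. Calculate one density per mouse, either per cubic millimeter or per square millimeter with the stack thickness stated. Use the mean and standard deviation of those six values for planning, allowing for more variation in a treated group.

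Keep the stacks and write down the two-nuclei rule, so that whoever counts the later study does it the same way.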